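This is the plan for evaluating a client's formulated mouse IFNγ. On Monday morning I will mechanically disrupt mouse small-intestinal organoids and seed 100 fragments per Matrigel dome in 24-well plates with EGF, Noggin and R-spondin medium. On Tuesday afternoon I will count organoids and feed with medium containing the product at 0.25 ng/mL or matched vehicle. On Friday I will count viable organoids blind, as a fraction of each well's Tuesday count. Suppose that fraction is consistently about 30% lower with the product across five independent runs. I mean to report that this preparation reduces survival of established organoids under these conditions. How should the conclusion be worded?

Follow a treated well and a vehicle well from Monday onward. They receive the same fragments, matrix and growth factors, and nothing separates them until Tuesday afternoon. By then, healthy fragments have normally sealed into small organoids. Because you count before dosing, differences in seeding or initial recovery are absorbed into each well's own baseline. The product cannot have changed how many organoids formed before it was added.

Both wells do contain young organoids, only about thirty hours past disruption, and some would fail anyway. The vehicle measures that background loss. Their youth matters only to what a reader understands by "established", and giving the treatment time settles that.

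Could slower growth masquerade as death? That would be a serious ambiguity with an ATP signal or total area, but a small living organoid still counts as one, and these were already large enough to count on Tuesday. Budding does not create separate organoids without another disruption. Neighbors can merge, but faster-growing controls would tend to merge more, shrinking your difference. Blind scoring and five independent runs make observer bias or one poor dome unconvincing explanations.

The remaining difference is what you add. Matched vehicle accounts for the formulation ingredients, and IFNγ can plausibly injure intestinal epithelium at this dose over three days. Proving that the cytokine itself acts through a particular death pathway would take other evidence, but your claim concerns the preparation, which is exactly what you tested.

Your conclusion is sound, and I would report it with confidence: "Under these culture conditions, the preparation at 0.25 ng/mL reduced three-day survival of established mouse small-intestinal organoids, treated from one day after seeding, by approximately 30% relative to matched vehicle, based on blinded viable counts normalized to each well's pretreatment count in five independent runs."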